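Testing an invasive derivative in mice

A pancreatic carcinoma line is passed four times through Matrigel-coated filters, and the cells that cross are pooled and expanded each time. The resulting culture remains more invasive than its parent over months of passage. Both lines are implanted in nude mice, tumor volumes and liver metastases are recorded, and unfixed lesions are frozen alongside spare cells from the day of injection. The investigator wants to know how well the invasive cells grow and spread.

The customary analysis compares the two groups and credits the derivative's lesions to invasive cells. However, filters also let parental-like cells through, and the mouse then selects again. A culture can stay invasive for months while those leftover cells produce nearly all its tumors and metastases.

First find a heritable difference between the populations, using DNA-content flow cytometry and copy-number profiling. Sort distinct peaks before profiling, since bulk DNA blurs mixtures. Then make the decisive comparison: the selected population's share of the injected batch against its share of each lesion. Calculate each share as selected nuclei divided by all human tumor nuclei, excluding doublets and mouse stroma. Because ploidy can change, confirm ancestry with a second marker, such as an amplification confined to one population.

Credit growth and spread only to the populations recovered. Depletion shows a disadvantage in that mixture and host. To learn whether the selected cells can form tumors alone, purify them, retest invasion and implant them separately. Without composition data, report that the mixed line formed tumors and that the responsible cells are unknown.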